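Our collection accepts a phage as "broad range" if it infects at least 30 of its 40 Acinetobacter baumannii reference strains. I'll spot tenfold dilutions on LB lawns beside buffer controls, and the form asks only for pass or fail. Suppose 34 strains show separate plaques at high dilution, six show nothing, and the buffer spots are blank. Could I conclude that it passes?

**Best answer**

The usual objection is that concentrated lysate can clear a lawn without replicating, but separate plaques at high dilution dispose of that.

A subtler issue is that your signal takes more than the activity itself, so some negatives could be false. Enzymologists meet this when a functional amino-acid-activating enzyme is silent in an exchange assay, probably because it barely performs the reverse reaction that the assay needs. In your species, a phage can leave a lawn unmarked yet multiply on that strain in broth, so some of the six might be hosts.

To change your verdict, however, missed hosts would have to carry you across the threshold. You would already be above it, and they could only move the total from 34 towards 40. Run the spots as planned and, with that result, tick "pass".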